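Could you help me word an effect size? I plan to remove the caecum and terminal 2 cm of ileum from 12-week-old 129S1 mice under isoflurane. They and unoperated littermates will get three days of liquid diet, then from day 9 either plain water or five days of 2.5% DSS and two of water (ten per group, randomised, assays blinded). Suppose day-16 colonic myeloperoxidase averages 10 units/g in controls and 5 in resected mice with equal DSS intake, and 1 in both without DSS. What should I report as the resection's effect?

Let's follow the DSS first. Both groups swallow the same amount, but in resected mice it reaches the colon without a caecal reservoir, probably with different transit, water content, bile acids and bacteria. Any of these could change mucosal exposure or injury. They are consequences of the resection, though, so they belong within its effect. They only prevent you from claiming that the tissue is intrinsically more resistant to an equal local dose.

The injury then recruits neutrophils, and here I would consider whether anaesthesia, laparotomy and bowel handling could blunt the response, since your controls had none of them. To explain the result, they would have to halve a response that starts nine days after surgery and is measured at sixteen. Their acute effects largely subside within days, whereas the altered anatomy persists. You have matched the liquid diet, and the equal values without DSS argue against lingering colonic inflammation, although they cannot exclude altered responsiveness. A sham group would separate the contributions formally, but surgical stress is unlikely to be the main explanation.

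Finally, the enzyme is extracted and divided by tissue weight. Neutrophils shed into the lumen are missed, and oedema dilutes those remaining. Extra swelling would have to double the tissue weight in resected mice to account for the difference, which is unlikely. Sample the same colonic segment in each group, away from the anastomosis.

I would write: "After DSS, day-16 colonic myeloperoxidase was 50% lower in mice that had undergone ileocaecal resection than in unoperated littermates (5 versus 10 units/g; difference −5 units/g, 95% CI …), with equal DSS intake. Both groups averaged 1 unit/g without DSS." Take the interval from the individual data and give the surgery-by-DSS interaction, also −5 units/g. If you quote the DSS-induced rise, it is 4 versus 9 units/g, or 56% smaller, and should be labelled as such.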